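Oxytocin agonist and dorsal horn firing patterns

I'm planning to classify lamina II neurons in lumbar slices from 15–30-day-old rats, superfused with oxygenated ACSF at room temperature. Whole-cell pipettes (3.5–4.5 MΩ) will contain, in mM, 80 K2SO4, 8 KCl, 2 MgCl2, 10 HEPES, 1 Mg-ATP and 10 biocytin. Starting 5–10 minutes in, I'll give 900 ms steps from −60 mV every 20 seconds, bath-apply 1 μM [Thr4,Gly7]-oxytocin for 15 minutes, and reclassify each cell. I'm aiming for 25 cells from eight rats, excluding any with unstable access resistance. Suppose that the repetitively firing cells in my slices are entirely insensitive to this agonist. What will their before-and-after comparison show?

My first thought is that the second classification comes 20–25 minutes into dialysis, so time is confounded with drug. With no GTP or phosphocreatine and only 1 mM ATP, some channel modulation will run down. But to change class, a cell must stop sustaining spikes through a 900 ms step, which takes much more than a shift in rate or threshold. Repetitive firing rests mainly on sodium and delayed-rectifier channels, which usually keep working over this period at room temperature. Small cells also exchange their small solutes largely before my baseline. I'd expect drift, with conversion only in borderline or deteriorating cells. Missing GTP could weaken a real receptor response, but these cells have none by assumption.

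Next I ask what else the ingredients do. Sulfate introduces a junction potential, roughly 10 mV, and weakly binds divalent ions, but both effects are essentially established by baseline. Without EGTA, calcium could accumulate and strengthen adaptation, although 20 seconds between steps allows ample clearance. Biocytin, at about 0.4%, is an ordinary filling concentration, HEPES just holds pH, and the low chloride keeps inhibition inhibitory. I see nothing likely to progressively abolish spike trains.

Could the agonist act through neighbours? It can excite other dorsal horn neurons and increase inhibitory input onto a cell lacking receptors. That would need to produce a large, sustained shunt to truncate firing during a strong step. Extra synaptic events are more likely to jitter or remove a few spikes, and holding at −60 mV offsets any voltage shift.

So I expect the repetitive cells to remain repetitive, with modest changes in spike count, height or threshold and perhaps an occasional borderline reclassification. I'd use the same series of steps at both times, track input resistance, and run some vehicle recordings on the same schedule to measure the drift. Systematic conversion to phasic or single-spike firing is not expected.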